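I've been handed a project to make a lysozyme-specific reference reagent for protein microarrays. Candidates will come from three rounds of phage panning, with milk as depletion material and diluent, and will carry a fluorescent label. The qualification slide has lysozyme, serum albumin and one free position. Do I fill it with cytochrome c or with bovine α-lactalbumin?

One option looks redundant only because the library will already have met it in a crude blend. But meeting a relative of the target is no proof that its binders were removed. It may be obscured in the blend, or change shape when purified and immobilised. The reason remains uncertain.

Cytochrome c matches lysozyme's positive charge, whereas α-lactalbumin, from the milk, matches its fold. A clone recognising that fold could pass cytochrome c and albumin, and I'd release it wrongly labelled as specific.

I'll choose α-lactalbumin, since a clone can survive milk depletion and bind it as firmly as lysozyme. High milk-only background in phage ELISA would strengthen the case. I'll note its calcium state, print both proteins alike, and apply each candidate at twofold intervals between 0.08 and 10 µM. With one fitting model I'll obtain Kd(α-lactalbumin)/Kd(lysozyme), and qualify only clones well above one.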